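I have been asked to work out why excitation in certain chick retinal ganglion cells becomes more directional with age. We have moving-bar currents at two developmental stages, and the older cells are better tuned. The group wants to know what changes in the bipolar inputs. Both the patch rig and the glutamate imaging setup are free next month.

The standard approach is to compare the tilt of the ganglion cells' bar-noise maps, but that can miss spatial changes because every bar recruits many overlapping inputs. If maturation reshapes their field sizes, orientations or surrounds, tuning could grow nearly as much as through altered kinetics, with no new tilt.

So I will book the month for imaging individual terminals. At each age I will run bar noise at several orientations until split halves match, then extract every terminal's time course, center width, long axis and surround. My regions must be equally small at both ages, or merged terminals will masquerade as larger fields. I will fit each property against position along the preferred axis, allowing for cell and bird, and compare slopes between ages.

Whether real development uses these mechanisms is unknown to me, since the argument comes from simulations. I will check by predicting reserved motion trials from the summed inputs and flattening each gradient in turn. I also need motion responses from the terminals, in case they become tuned themselves.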